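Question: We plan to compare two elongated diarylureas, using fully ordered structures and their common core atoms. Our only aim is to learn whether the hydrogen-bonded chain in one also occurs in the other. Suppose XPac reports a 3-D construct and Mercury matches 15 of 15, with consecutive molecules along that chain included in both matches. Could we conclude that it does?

Best answer: Disorder often muddies such comparisons, but your structures have none.

You would be relying on matches that may cover only some of each crystal, which causes trouble when the conclusion reaches beyond what was matched. XPac can skip alternate molecules, and Mercury's 15 can stay inside one double layer. That is why claiming isostructurality takes an all-inclusive construct and a complete overlay of 20 to 30.

Either omission could occur here, but your chain lies within the matched part. It remains present in both crystals however the other chains or layers are arranged. So yes: keep the default runs, state your atoms and tolerances, and report the shared hydrogen-bonded chain.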